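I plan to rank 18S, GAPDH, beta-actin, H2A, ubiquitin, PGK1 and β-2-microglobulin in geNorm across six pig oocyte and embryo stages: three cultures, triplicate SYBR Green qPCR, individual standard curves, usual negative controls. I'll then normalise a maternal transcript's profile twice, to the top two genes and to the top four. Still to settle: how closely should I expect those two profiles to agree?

The target measurements are identical in both profiles, so I only need to think about the denominators. Each is a geometric mean, and the top four genes include the top two. The ratio between the profiles is therefore the square root of the ratio between the second pair's mean and the first pair's. If those pairs drift apart twofold across stages, the profiles differ by only about 1.4-fold. It takes a fourfold drift to make them differ twofold.

Could GAPDH and PGK1 cause that? geNorm responds to constant ratios between genes, so two glycolytic transcripts moving together could take the top places. But they would have to depart severalfold from the next best pair to change the picture. In oocytes and early cleavage stages, abundance largely reflects maternal stores and their decay, followed by renewed transcription from around the four-cell stage. Those broad changes affect most housekeeping transcripts. A glycolytic rise towards the blastocyst could shift the late values somewhat, but is unlikely to disguise a maternal transcript falling by perhaps tenfold or more. If those two do rank first, rerunning geNorm with each omitted in turn would show whether either depends on the other for its place.

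I also wonder what I would see if none of the genes were constant. The qPCR reports template abundance, and references that fall and rise together with total RNA would still rank well and give matching profiles. Such shared movement is likely in embryos. It doesn't harm the agreement, but it means that the profiles describe abundance relative to the reference transcripts, and their agreement cannot establish constant reference copies per embryo.

I would expect the two profiles to agree closely in shape and in the timing of the main decline, with stage values typically within roughly 1.2- to 1.5-fold of each other. Small differences between adjacent stages may change, but the biological reading should be the same with two references or four.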